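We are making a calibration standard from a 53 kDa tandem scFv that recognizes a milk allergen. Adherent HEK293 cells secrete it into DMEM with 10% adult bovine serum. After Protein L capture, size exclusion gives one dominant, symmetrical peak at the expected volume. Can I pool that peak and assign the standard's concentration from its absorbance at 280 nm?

The adult bovine serum in your medium is what needs attention. It supplies roughly a tenth as much IgG as plasma, and Protein L can carry some over despite its reputation. Albumin–product complexes and a kappa species near 50 kDa can come along too. The kappa species coelutes with monomer and would inflate your absorbance reading.

Carryover is less well established for medium than for plasma, so first test your eluate by bovine IgG ELISA. If IgG is present, exchange into PBS at pH 7.2, apply to Protein G and save what flows through. Your Fc-free fragment should pass, but verify its recovery. The fraction of IgG removed is 1 − (mass after / mass before).

Then repeat size exclusion. Protein G cannot be trusted to clear the other contaminants, so examine about 500 ng per fraction on nonreducing 8% silver gels. Reduce a parallel set: light-chain dimers should shift to about 25 kDa while your product stays put. Check albumin and product by blot, avoid the early fractions, and use absorbance only on a clean pool.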